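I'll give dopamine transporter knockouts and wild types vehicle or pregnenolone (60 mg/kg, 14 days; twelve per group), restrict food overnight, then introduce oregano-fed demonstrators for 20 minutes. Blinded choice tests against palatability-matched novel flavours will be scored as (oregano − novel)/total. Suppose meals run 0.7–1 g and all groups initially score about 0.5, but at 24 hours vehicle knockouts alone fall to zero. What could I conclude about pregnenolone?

The score is normalised to total intake, so poor appetite would matter mainly if meals were too small to weigh reliably. Meals of 0.7–1 g are ample, and zero means eating equal amounts of both foods. Vehicle knockouts also start at 0.5, or 75% oregano, so they can learn and express the preference. Appetite therefore does not explain their decline.

Provided the genotype-by-treatment comparison at 24 hours holds statistically, I could conclude that pregnenolone prevents the knockouts' overnight loss of a socially acquired food preference, restoring retention to about the wild-type level. It has no evident effect on initial preference or on wild types.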